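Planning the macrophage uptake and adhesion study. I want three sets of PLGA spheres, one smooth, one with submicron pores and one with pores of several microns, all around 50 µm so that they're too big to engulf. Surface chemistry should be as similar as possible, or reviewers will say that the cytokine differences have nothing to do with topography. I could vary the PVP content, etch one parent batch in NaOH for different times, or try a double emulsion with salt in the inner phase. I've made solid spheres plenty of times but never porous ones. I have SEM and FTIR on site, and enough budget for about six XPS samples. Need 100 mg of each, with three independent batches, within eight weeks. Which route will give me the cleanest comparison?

The salt double emulsion is cleanest, because the porogen washes out. PVP leaves residues, and NaOH adds carboxyl groups along with the roughness.

- Keep one PLGA lot, PVA bath and washing routine throughout, making 400 mg batches and sieving to 40–63 µm.
- Start with no inner phase for smooth spheres, sonicated 0.5–1% NaCl for fine pores, and gently homogenized 3–5% for large ones. Allow three weeks for tuning by SEM.
- Spend the XPS on two batches per type, and assay residual PVA in all nine, since it is your likeliest chemical confounder.

If large pores won't open, use ammonium bicarbonate for both porous sets. Test every batch for endotoxin, and dose by sphere number, because equal masses will contain more porous spheres.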